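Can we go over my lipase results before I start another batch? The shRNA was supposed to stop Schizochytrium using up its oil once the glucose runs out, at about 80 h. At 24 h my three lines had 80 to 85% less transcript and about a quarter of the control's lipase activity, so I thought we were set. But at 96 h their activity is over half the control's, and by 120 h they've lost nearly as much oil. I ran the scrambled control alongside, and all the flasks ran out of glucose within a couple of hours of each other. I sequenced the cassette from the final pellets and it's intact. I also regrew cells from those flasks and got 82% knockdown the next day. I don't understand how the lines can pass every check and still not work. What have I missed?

Most likely, the knockdown fades as the culture ages. Both transcript checks used young, fed cultures, but you need silencing during starvation. An intact cassette and restored knockdown on regrowth argue against genetic loss, but say nothing about silencing at 96 h.

There are three explanations worth separating, likeliest first:

1. Silencing weakens late, so lipase mRNA climbs towards the control level. This can happen even with a steady promoter, possibly because Schizochytrium lacks the RNA-dependent RNA polymerase (RdRP) that amplifies silencing. Expressing the Schizosaccharomyces pombe RdRP can help sustain knockdown. It may not be enough during starvation, so compare the same line with and without it through 120 h. Promoters such as EF1α or actin, and Pol III promoters too, can also slow during starvation. If hairpin expression falls, use a promoter from a gene you have confirmed is strongly expressed at 80 to 120 h.

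2. Starvation induces the target enough to outrun the hairpin. You would see a sharp rise in the control's lipase mRNA and poorer knockdown despite steady hairpin expression. Stronger late expression could help, perhaps from the lipase's own promoter, with the hairpin in a format suited to Pol II.

3. Other lipases take over. Your target would remain about 80% silenced while total activity recovers. You would then need to find the induced lipases and target them too.

Before another full batch, run RT-qPCR on any final pellets stored well enough for RNA. Otherwise, sample your three lines and the scrambled control in triplicate at 24, 72, 96 and 120 h. Measure lipase mRNA, activity and, if possible, the guide strand by stem-loop RT-qPCR. Compare with the control at each time, and check that your reference genes hold steady, since many fall in starvation.

Judge any new construct by its knockdown at 96 to 120 h. If neither an RdRP nor a late promoter rescues silencing, knock the gene out, which removes the dependence on RNAi. Meanwhile, if you just need the oil, harvest at glucose exhaustion or maintain a low glucose feed until harvest.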